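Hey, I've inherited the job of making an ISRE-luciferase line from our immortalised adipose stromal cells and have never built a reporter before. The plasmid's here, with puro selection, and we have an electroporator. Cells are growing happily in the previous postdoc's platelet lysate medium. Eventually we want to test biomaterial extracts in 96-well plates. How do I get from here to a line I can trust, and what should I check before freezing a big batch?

I'd make a stable pool, then choose clones by fold induction. Allow two to three months, and check the starting cells first.

1. Test for mycoplasma and freeze parental stocks. Find out how they were immortalised, since they may already resist puromycin.
2. Settle the medium. Platelet lysate can switch on interferon signalling in glioblastoma cells, and if it does so in yours, the raised baseline would hide weak responses. Measure IFIT1 and MX1 by qPCR, with and without IFN-beta, in your lysate medium and after two or three passages in 10% FBS without heparin, normalising everything to untreated FBS cells. Keep the lysate if baselines are equally low and responses similar. If it raises the baseline, build the line in FBS. Reserve one lot of whichever you choose.
3. Run a puromycin kill curve from 0.25 to 4 µg/mL, choosing the lowest dose that kills everything within five days.
4. Verify the plasmid by sequencing, make an endotoxin-free prep, and linearise it in the backbone, away from both cassettes.
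5. Electroporate about a million cells with 2 to 5 µg, starting from the manufacturer's mesenchymal cell programme. Include GFP and no-DNA controls.
6. Start selection after 48 to 72 hours and continue for about two weeks. Judge background only after recovery, since electroporated DNA itself induces interferon.
7. Freeze some pool, then isolate 10 to 20 clones by limiting dilution, using conditioned medium if they struggle. Keep two or three with normal growth, low background and ideally at least tenfold induction.

Before banking, run an IFN-beta curve from 1 to 1,000 U/mL at 6 and 24 hours, with about 10,000 cells per well in white plates. Confirm that 1 µM ruxolitinib blocks it, that Z′ exceeds 0.5, and that the response survives thawing and ten passages. Test transfected poly(I:C) too, since responding to interferon doesn't prove the cells can make it. Recheck mycoplasma and STR identity, then freeze master and working banks.

If electroporation fails, use a lentiviral reporter. If cloning fails, a responsive pool is fine within a fixed passage range.

For the extracts, include extraction blanks, a viability readout, an endotoxin test and interferon-spiked wells, which reveal extracts that suppress the signal.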